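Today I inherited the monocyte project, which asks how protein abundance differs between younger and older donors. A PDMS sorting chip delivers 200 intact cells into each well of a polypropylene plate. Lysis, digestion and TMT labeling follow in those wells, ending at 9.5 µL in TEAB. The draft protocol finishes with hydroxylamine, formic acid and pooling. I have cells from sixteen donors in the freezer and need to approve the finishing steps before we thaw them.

I will keep the hydroxylamine quench as drafted. Seeing PDMS and hydroxylamine on the same page made me trace the sample's route, because following that quencher with formic acid inside the polymer can leave bubbles and dark channels. If we were finishing the reactions on the chip, I would switch to Tris and allow an hour. Our chip only handles intact cells, however, and all the chemistry happens in the plate. Switching would lengthen the day with no expected benefit.

Each well therefore gets 0.5 µL of 5% hydroxylamine, for a final 0.25%. I will seal, mix and spin the plate, then wait 15 minutes at room temperature. Next, 10 µL of 10% formic acid brings each well to 5%, after which I can pool the donors and clean up on C18.

My practical worry is that such a small drop of quencher could stay on the wall, so the spin goes into the written protocol. I also want a search with variable TMT modifications to see what fraction of matches is completely labeled before I interpret any age differences.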